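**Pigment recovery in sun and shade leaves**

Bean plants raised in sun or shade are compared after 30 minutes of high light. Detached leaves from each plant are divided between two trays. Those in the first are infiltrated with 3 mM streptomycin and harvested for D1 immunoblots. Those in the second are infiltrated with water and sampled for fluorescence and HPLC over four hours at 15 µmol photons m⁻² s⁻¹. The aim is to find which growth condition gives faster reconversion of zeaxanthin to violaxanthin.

Begin by identifying which leaves supply the pigments. When they contain streptomycin, epoxidation can be slowed even though Fv/Fm matches the controls and the epoxidase is nuclear-encoded. The evidence is limited, but such curves cannot be assumed to represent untreated tissue. Here, every pigment sample comes from the water tray. The antibiotic reaches only the separate leaves used for blotting, so the ordinary analysis applies.

1. Take samples before illumination, at its end and at several recovery times, such as 15, 30, 60, 120 and 240 minutes. Keep the dim light equal for both groups, because the epoxidase requires some light to work fully.
2. Hold each sample in darkness for five minutes, record Fv/Fm and freeze the tissue promptly.
3. Extract the pigments and determine violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by HPLC, converting peak areas to molar amounts.
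4. Calculate the de-epoxidation state as DEPS = 100 × (Z + 0.5A)/(V + A + Z). Report the total pool per unit chlorophyll as well, since sun leaves commonly have more of these pigments.
5. Plot DEPS against recovery time for each plant. Find the time at which it has fallen halfway from its peak to its value before exposure. Report the peaks too, because a lower final value may simply reflect a lower start.
6. Compare the half-times between growth conditions, treating plants as the replicates and giving a confidence interval for the difference.

A shorter half-time indicates faster relative reconversion, and a reliable difference can be attributed to growth condition. No correction for the antibiotic or additional inhibitor control is needed for this result. The immunoblots are analysed separately, as a measure of how much D1 is lost when its replacement is blocked.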